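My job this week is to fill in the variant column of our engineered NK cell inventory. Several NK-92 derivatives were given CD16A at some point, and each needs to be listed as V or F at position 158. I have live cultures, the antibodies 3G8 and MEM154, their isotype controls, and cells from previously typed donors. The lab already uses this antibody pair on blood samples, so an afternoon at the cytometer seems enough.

Before booking it, I should ask what a faint MEM154 result would mean. In blood NK cells it would point to F. These transfectants may carry only a tenth to a hundredth as much CD16, which is probably why V lines can also look faint. That explanation has not been directly tested, but the risk stands: I could fill the column with false F entries while my donor controls looked perfect.

So 3G8 will tell me which lines express the receptor, and sequence will fill the column. I will look for verified construct sequences and, preferably, sequence amplified cDNA from each culture through positions 48 and 158. I need parental cells because they have their own FCGR3A, plus a control lacking reverse transcriptase. Any co-transfected line gets deep sequencing to show the proportions.

MEM154 earns a supporting role only if known V and F transfectants, matched in host, culture and 3G8 brightness, separate reliably. Meanwhile, each expressing line goes in as "CD16A-positive by 3G8; residue 158 undetermined."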